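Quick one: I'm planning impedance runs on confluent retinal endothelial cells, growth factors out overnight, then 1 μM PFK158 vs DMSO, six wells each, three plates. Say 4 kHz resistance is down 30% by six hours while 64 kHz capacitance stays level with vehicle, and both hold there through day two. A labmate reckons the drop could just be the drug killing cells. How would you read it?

I picture a cell that has spent the night without growth factors, quiet but still spread and joined to its neighbours. PFK158 arrives and restrains the glycolysis it depends on for most of its ATP. Over the next few hours, it could plausibly loosen its junctions, or it could run down and die.

If it dies, it rounds up, detaches or develops a leaky membrane. Each of these removes insulating membrane from the electrode, so capacitance at 64 kHz should rise. If it only loosens its junctions, current at 4 kHz slips between cells more easily while coverage stays the same, which is your pattern.

Could dying cells stay in place and hide the loss? They might at six hours, but they would hardly stay flat and electrically intact through day two. Neighbours could also spread over scattered losses, so I can't exclude a little death. For that to explain a sustained 30% drop, though, death and repair would have to balance for two days without disturbing coverage, which seems unlikely. Starvation and the disturbance of dosing are shared by the DMSO wells.

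I'd read this as a sustained weakening of the paracellular barrier in a monolayer that remains attached and largely alive. Your labmate's explanation predicts rising capacitance and probably a continuing fall in resistance, and you would have neither. An endpoint live/dead stain would confirm that directly, whereas an ATP or MTT assay could mistake metabolic inhibition for death.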